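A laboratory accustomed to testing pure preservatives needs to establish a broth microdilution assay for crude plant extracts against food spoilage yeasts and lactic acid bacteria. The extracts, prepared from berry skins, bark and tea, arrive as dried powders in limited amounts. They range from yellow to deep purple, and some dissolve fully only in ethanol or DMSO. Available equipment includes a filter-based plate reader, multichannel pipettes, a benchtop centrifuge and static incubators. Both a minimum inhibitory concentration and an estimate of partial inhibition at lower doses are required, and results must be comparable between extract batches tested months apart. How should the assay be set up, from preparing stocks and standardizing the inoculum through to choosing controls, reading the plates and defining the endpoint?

Use twofold dilutions in 96-well plates, with a matching uninoculated blank for every extract concentration, since color and precipitation are the main sources of error.

- Dissolve extracts at 100 to 200 mg/mL in DMSO, spin down debris and freeze single-use aliquots in the dark. Test about 2 mg/mL downward, keeping DMSO constant at 1 to 2%.
- Use MRS for lactic acid bacteria and MOPS-buffered RPMI with 2% glucose for yeasts, or YM for poor growers. Fix the pH, which affects both activity and color.
- Mix 100 µL of double-strength extract with 100 µL of fresh inoculum, giving about 5 × 10^5 CFU/mL for bacteria or 10^5 for yeasts. Verify by plating.
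- Include growth, solvent and sterility controls, plus a familiar preservative such as sorbate.
- Fill edge wells with water and incubate at 25 to 30 °C for a fixed time, typically 48 hours, anaerobically where needed. Resuspend and read at 600 to 650 nm, preferably the upper end for purple extracts.

Define the MIC as the lowest concentration giving at least 90% inhibition relative to the solvent control after blank subtraction, and fit a dose-response curve for the IC50. Where tannins cloud the broth, use plate counts instead. Cells might also fade a dark extract, which would overstate inhibition, so during setup compare equal volumes of spun culture and spun blank for each organism. If they differ, subtract each well's own supernatant reading instead, at matched path length.

Run duplicates on three separate days, always including a frozen reference extract and keeping the same medium lot. A twofold MIC difference is normal assay variation.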